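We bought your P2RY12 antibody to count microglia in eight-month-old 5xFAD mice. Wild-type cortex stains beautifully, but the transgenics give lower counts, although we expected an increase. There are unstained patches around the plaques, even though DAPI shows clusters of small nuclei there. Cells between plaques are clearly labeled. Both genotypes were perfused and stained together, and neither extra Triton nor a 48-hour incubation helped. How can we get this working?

The antibody is most likely working correctly. Microglia strongly downregulate P2RY12 around amyloid plaques, so those clustered nuclei are very probably the cells you're missing. Good labeling between plaques supports this, and more Triton or time won't recover a protein that is barely there. For total counts, you'll need another marker.

1. Co-stain for Iba1, which plaque-associated microglia retain. Choose a host different from that of the P2RY12 antibody, start at about 1:500 overnight at 4°C, and use cross-adsorbed secondaries. Try one or two sections per genotype first. Iba1-positive cells with little P2RY12 filling the patches would confirm the explanation.

2. Add PU.1 for counting. Iba1-positive cells merge around plaques, whereas PU.1 gives separate nuclei. It may need citrate retrieval at pH 6, so check that your other stains tolerate this. Without PU.1, count DAPI nuclei enclosed by Iba1 in confocal stacks at 1 µm steps.

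3. Label the plaques with Methoxy-X04 or an amyloid antibody. Methoxy-X04 shares the DAPI channel, so let PU.1 serve as your nuclear marker in that panel. Include a no-primary control, because plaques and lipofuscin autofluoresce at this age.

4. Sample fields systematically across matched cortical regions, covering the same layers because deep cortex carries more plaques. Report total microglial density and the P2RY12-positive fraction for each mouse, ideally separating cells within about 20 µm of a plaque edge from those farther away. Keep P2RY12 imaging settings identical between genotypes.

If the clusters are also negative for Iba1 and PU.1, stain for SOX9 or GFAP to see whether they are astrocytes. To positively identify the disease-associated state, CLEC7A is a good addition. I would avoid switching to TMEM119, which also falls near plaques.

Iba1 and PU.1 also label macrophages, so exclude meningeal and obviously perivascular cells. Your existing counts are still useful, provided you report them as P2RY12-positive microglia.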